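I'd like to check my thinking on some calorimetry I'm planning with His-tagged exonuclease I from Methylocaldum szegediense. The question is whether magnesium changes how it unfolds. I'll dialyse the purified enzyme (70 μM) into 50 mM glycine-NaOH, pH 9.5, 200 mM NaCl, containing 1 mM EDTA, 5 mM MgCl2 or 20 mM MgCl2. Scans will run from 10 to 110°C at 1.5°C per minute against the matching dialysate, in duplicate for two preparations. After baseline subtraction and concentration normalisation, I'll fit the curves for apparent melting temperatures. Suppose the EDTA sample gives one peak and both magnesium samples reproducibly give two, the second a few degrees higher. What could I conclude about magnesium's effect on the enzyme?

Let's recall that standard calorimetric analysis grew up on small proteins that unfold reversibly in one step. Our enzyme is large and multidomain, and at 70 µM it probably unfolds irreversibly. We can still compare apparent melting temperatures at one scan rate, but we cannot assume each peak is an equilibrium transition. Aggregation can dent a peak, so we should look for exothermic dips, although two clean, reproducible endotherms would make that less likely.

Could ionic strength explain the split? We start at roughly 220 mM, and 5 mM MgCl2 adds only 15 mM, or less after glycine binding and omitting EDTA. Screening would have to reshape unfolding over a change of about 7%, which is implausible when the enzyme has a magnesium-binding active site.

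We might also get two peaks from bound and free protein when ligand runs short. Here magnesium is in about 70-fold and 290-fold excess, and both concentrations give the split, so depletion does not fit.

We can conclude that magnesium changes the unfolding under these conditions, resolving one apparent transition into two. The likeliest reading is that binding preferentially stabilises one part of the enzyme, or an intermediate. The scans alone do not identify that part or give binding constants or equilibrium stabilities.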